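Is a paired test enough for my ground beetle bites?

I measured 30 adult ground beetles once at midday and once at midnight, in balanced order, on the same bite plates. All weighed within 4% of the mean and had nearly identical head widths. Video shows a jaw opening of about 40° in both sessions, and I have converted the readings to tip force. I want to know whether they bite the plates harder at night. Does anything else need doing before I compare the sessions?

Best answer: Your paired comparison is fine.

The complication people have in mind with fixed plates arises when peak force is compared across body sizes. Small and large animals then bite at different angles, and the angle that gives the most force may also differ between them. In that design, you must estimate an optimum for each size class before correcting, or the correction may make the scaling slope worse.

Your beetles are effectively one size, and each is compared with itself at the same opening. No size-related difference in optimum can enter the contrast. Dividing both of a beetle's readings by the same angle factor would leave their ratio unchanged.

For each beetle, calculate d = ln(night force/day force). Plot these values to check for outliers or strong skew, then test their mean against zero with t = mean(d)/(SD(d)/√30), on 29 degrees of freedom. Exponentiate the mean and its confidence limits to obtain the night-to-day force ratio, and mention that it was measured at an opening of about 40°.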